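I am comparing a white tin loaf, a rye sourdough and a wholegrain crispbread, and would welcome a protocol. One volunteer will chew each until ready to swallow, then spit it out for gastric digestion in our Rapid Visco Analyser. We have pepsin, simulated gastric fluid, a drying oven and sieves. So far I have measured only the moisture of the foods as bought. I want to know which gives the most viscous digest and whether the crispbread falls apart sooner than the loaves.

Start with the cup, because it matters most. Its smooth wall offers nothing for a sticky bolus to break against, so the paddle can tow the lump through the liquid. That would compromise both of your comparisons.

1. Install three vertical plastic baffles, each 1 × 1 × 50 mm, at 120° spacing on the inside wall. Use the full standard paddle, which leaves about 1 mm of clearance. Trimming it would probably worsen mixing. Make sure it spins freely and the baffles hold in warm acid.
2. Let chewing and salivation settle by throwing away the first three boluses.
3. Dry boluses of each food to find their dry matter fraction. Your existing moisture figures omit the saliva.
4. Calculate bolus mass in grams as 3.1 divided by that fraction. A fraction of 0.50, for example, calls for 6.2 g.
5. Bring the bolus to 25% solids with water, about 12.4 g in total. Dilute 1:1 with gastric fluid, counting the pepsin and the acid needed for pH 3, to give roughly 25 ml.
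6. Do a practice run at 37 °C and 120 rpm, and see whether a lump is travelling on the paddle. The trace alone cannot tell you, and these settings have had little testing across laboratories or chewers. Alter speed or baffles if necessary, then leave them fixed.
7. Digest each food three times in random order for 120 minutes, recording every second from the outset.
8. Neutralise each digest with bicarbonate and check breakdown the same day by wet sieving on meshes from about 3 mm down to 0.25 mm.

The final baseline answers your viscosity question, in comparative terms only, since the cup geometry has changed. For breakdown, note when spikes stop in the unsmoothed trace. They probably arise when pieces above about 2 mm catch between paddle and baffle, though they cannot size or count those pieces. Allow the full run, because crispbread can form a cohesive bolus that keeps spiking for well over an hour.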